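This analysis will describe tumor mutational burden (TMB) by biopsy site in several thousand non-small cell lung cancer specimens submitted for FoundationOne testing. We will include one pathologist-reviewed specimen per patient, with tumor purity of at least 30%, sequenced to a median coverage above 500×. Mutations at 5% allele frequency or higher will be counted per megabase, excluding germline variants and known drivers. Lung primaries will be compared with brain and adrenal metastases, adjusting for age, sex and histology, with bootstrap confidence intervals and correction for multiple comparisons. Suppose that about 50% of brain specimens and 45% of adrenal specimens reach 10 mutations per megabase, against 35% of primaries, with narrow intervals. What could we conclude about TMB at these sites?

The obvious reading is that high TMB is more common in brain and adrenal metastases than in lung primaries, by about 15 and 10 percentage points respectively.

That reading could be undone if mutations were simply easier to detect at those sites, because their specimens were purer or more deeply sequenced. For this to explain the gap, primaries would have to lose a substantial share of their mutations below the calling threshold. The entry criteria make that unlikely. At the minimum purity of 30%, a clonal heterozygous mutation in a diploid region has an allele frequency of about 15%, three times the threshold, and is supported by roughly 75 reads at 500×. Even a mutation at 5% has about 25 supporting reads, so extra depth adds little. Purer specimens will reveal some additional subclonal mutations, but moving the proportion from 35% to 50% would take, roughly, a third more mutations per specimen. Residual purity differences could alter the gap slightly, but are unlikely to create it when clonal mutations are comfortably detectable at every site.

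The straightforward reading therefore holds. Among submitted specimens, brain and adrenal metastases more often reach 10 mutations per megabase than lung primaries, at about 1.4 and 1.3 times the frequency. We will report these as differences between sites across patients, with their adjusted estimates and confidence intervals.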